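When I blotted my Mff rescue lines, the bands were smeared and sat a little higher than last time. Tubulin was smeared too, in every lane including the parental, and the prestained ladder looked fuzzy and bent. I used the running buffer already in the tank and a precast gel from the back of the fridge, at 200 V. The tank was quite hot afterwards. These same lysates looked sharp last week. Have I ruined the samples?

Your samples are very probably fine. The ladder was distorted too, which points to the run, most likely overheating in spent or incorrect buffer, perhaps made worse by an old gel. That would also explain the apparent size shift.

Rerun the same lysates with these changes:

- Rinse the tank and use fresh 1× buffer matched to the gel chemistry. Check that the inner chamber doesn't leak, and fill the outer one to the mark.
- Use an in-date gel, remove the tape and rinse the wells.
- Run at 100 to 120 V to limit heating.

Check that the ladder is sharp before transferring. If lysate is scarce, run just ladder and parental first, and try another tank if those still bend.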